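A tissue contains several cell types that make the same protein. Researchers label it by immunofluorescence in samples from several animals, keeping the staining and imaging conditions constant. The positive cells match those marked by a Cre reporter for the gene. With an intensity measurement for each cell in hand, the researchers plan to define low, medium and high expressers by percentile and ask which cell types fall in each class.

**Question 1. What does the plan assume that has not been tested?**

It assumes that a given concentration of protein produces the same brightness in every cell type. Yet two antibodies can mark the same correct cells while one makes a type look dim and the other makes it look bright. Epitope masking by fixation or binding partners is a possible explanation. Percentiles preserve a wrong order, and additional animals reproduce it. The reporter cannot settle the matter because a separate promoter sets its brightness. Evidence for this problem is limited and largely qualitative, so its frequency is unknown and the ranking needs a direct check.

**Question 2. How is that check carried out?**

First, co-stain tissue from several animals with a second antibody raised in a different host, ideally against a different epitope. Titrate both, stain with each alone to detect competition, and exchange fluorophores to exclude channel effects.

Next, draw masks from an independent marker and record the two background-subtracted mean intensities, A and B. For cells clearly above background, compute d = log2(A/median A) − log2(B/median B), with medians taken within each field.

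Then plot d against cell type and size, estimating confidence intervals across animals. If two types lie one unit apart, the antibodies differ twofold about their relative levels. A high overall correlation is insufficient because it can conceal a discordant minority type.

Finally, assign the classes separately with each antibody, cross-tabulate them, and run the biological comparison twice.

**Question 3. How should the outcome be interpreted?**

Accept a difference when both antibodies support its direction and their disagreement is small beside it. Even then, brightness need not be linear in concentration. If they conflict, neither average them nor choose the brighter one. Turn to an endogenously tagged protein or mass spectrometry of sorted cells. Until then, name the reagent, describe labeling intensity, and say that the difference may reflect detection.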